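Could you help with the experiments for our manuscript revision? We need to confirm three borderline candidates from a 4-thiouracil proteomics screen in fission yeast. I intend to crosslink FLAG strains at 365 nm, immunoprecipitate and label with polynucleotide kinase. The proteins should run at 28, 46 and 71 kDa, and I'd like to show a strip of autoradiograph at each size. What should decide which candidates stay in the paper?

Show whole lanes, because strips could remove your only positive signal. Label can sit on a minor, slower form with nothing on the main band, although the precedent is just Cyp4, without quantification.

Run untagged and no-UV samples, probe the radioactive membranes for FLAG, and assess each band for label at or just above it that both controls lack. Repurify under denaturing conditions if label matches no FLAG band. For any labeled minor form, especially a smaller one, compare direct denaturing lysis with a lysate time course. Accumulation points to a handling artifact, without disqualifying the protein.

Why would the most abundant form be blank? The antibody reports protein, whereas the film reports crosslinked RNA that the kinase managed to label. A form can therefore be blank because it carries little RNA or because its RNA labels badly, and the film cannot distinguish these.

Keep each candidate with controlled label on a FLAG species. Propose a subpopulation only if that minor species is present on direct denaturing lysis, and leave the main form's activity open.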